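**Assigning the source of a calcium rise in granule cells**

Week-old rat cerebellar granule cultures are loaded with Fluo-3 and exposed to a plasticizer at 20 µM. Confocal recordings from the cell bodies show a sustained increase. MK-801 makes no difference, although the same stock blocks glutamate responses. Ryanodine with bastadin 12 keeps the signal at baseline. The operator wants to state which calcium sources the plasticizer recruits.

**Problem:** These observations establish store dependence in the soma only. Sizeable NMDA receptor influx can go unseen there. It probably occurs on dendrites, though that location remains unconfirmed.

**Remedy:** Refocus to include the fiber network. Obtain background-subtracted (F − F₀)/F₀, where F₀ is baseline, for neurites, somata and the full cellular area at about one and five minutes. Bracket 20 µM with lower and higher concentrations, testing each without blockers, with either treatment and with both.

**Deciding check:** Even if imaging still shows no MK-801 effect, expose matching wells to plasticizer and ⁴⁵Ca for ten minutes. Stop with ice-cold calcium-free washes containing 2 mM EGTA, lyse and count. Include blocker-only wells, since MK-801 can lower basal uptake and store blockers can raise it. The fraction inhibited equals 1 − (plasticizer with blocker − blocker alone)/(plasticizer − vehicle).

**What to report:** Evoked uptake sensitive to MK-801 shows that NMDA receptors participate, directly or otherwise. Without the additional measurements, state that their role outside the soma is undetermined.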